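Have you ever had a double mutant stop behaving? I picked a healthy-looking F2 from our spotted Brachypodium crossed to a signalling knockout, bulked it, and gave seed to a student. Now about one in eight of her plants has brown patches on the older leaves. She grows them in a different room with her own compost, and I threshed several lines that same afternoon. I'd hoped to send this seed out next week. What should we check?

My best bet is that the F2 wasn't homozygous at both loci. If the knockout suppresses recessive spotting, a double heterozygote looks healthy and gives 3/16 spotted offspring, close to your count. A normally recessive knockout can sometimes suppress with one copy, so even a spotting homozygote could look healthy and give a quarter spotted, or fewer if some spot late. Hold the shipment while you check:

1. Genotype about eight patchy and sixteen clean plants at both loci, with parental controls and any saved F2 tissue. Segregation among the clean plants too points to a heterozygous parent. If spotting homozygotes with one knockout copy stay clean, suspect dominant suppression.
2. If the clean plants are all doubles and the patchy ones aren't, suspect threshing carryover and test markers for that afternoon's other lines.
3. If all are doubles, suspect her conditions, either weakening suppression or causing stress or infection. Grow both parents and this line in both rooms, swapping composts.

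For mixed seed, rebulk from confirmed doubles, threshed separately, and warn the recipient now.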